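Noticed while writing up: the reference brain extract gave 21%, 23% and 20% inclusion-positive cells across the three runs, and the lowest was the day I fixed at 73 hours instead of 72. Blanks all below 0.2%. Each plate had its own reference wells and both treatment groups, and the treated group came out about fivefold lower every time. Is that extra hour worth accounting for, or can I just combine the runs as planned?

Combine the runs as planned. One extra hour in 72 is about 1.4% of the incubation, and 20 to 23% is very good agreement for a cell-based seeding assay. If anything, a longer incubation should give slightly more inclusions, so the lowest value landing on that day looks like ordinary variation between runs. Both treatment groups also shared each plate, so any timing effect applied to both.

Keep the run as the unit of replication when you combine them. Average the replicate wells for each group within each run, giving three paired values, rather than pooling all the wells or cells as independent observations. If your plan was to normalise to each plate's reference, go ahead, though with references this close it will make little difference, and it cancels out of the treated to control ratio anyway. Blanks below 0.2% need no special handling either.

For the effect size, I'd calculate the treated to control ratio in each run and report the geometric mean with its 95% confidence interval. If you haven't already specified a test, a paired t-test on the log-transformed run means suits a consistent fold change like this. A plot showing the three pairs, joined by run, will let readers see straight away that the reduction repeated each time.

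In the methods, you could write, "Cells were fixed at 72 to 73 hours in three independent experiments, with both treatment groups and reference wells included on every plate." It's also worth stating that the reference extract gave 21.3 ± 1.5% inclusion-positive cells (mean ± SD) and that blanks stayed below 0.2%, as those figures show how reproducible the assay was. The exact fixation times can stay in your notebook.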